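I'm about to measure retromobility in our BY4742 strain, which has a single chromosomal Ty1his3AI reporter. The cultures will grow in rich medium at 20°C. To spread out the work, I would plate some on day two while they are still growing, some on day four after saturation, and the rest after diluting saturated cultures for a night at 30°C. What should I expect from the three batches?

Expect them to disagree, because the His+ fraction is not a dependable tally of past movement. Early stationary cultures can give apparent rates roughly sixfold below mid-exponential ones. Overnight regrowth at 30°C may lower the fraction further, as it can with density-fractionated stationary cells. The reason is unsettled, and the higher, earlier value isn't necessarily the true insertion rate.

Spread out the work by staggering your inoculations. Start each batch at 5,000 cells/mL, grow it at 20°C to the same mid-exponential density, and plate for His+ and viable counts immediately.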